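Does weak binding mean that there is little to bind? Take two batches of nanoparticles with equally many biotins tethered to them. Where the tethers stand above the polymer coating, streptavidin attaches readily. Where they lie level with it, attachment is poor, probably because neighbouring chains engulf the biotin.

Or take equivalent pieces of hippocampus, one fixed lightly and one routinely. Fewer neurons in the second stain for nitric oxide synthase, probably because fixation hides it from antibodies. In both pairs, a likely difference in exposure passes for a difference in quantity.

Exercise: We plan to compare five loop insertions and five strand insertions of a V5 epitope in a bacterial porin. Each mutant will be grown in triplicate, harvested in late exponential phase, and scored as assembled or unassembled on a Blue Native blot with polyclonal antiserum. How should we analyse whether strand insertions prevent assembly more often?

Solution: The groups differ in structure and are scored by binding, so whichever is harder to recognise will seem more depleted. The antiserum corresponds to streptavidin, adjoining subunits to the coating, and the insertion, loosely, to fixation. Failures may be overcounted, although we cannot predict in which group, or tell masking from scarcity. Triplicates would simply repeat the error.

Repair the scores before comparing proportions. Even a polyclonal can detect a mutant's smaller species and miss its complete complex, and anti-V5 is fallible too. Probe each extract with both on duplicate blots, and independently measure conductance and cellular transport. Score "some complex forms" for a specific full-size band with either antibody. Score "impaired" when both show only smaller forms and function changes accordingly. Report the others, including functional mutants with no large band, as unresolved, and keep them out of the failure count.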